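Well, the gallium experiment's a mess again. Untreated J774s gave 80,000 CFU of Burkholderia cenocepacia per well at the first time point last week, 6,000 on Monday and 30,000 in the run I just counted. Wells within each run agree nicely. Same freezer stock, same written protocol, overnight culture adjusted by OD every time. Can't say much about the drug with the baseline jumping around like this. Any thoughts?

I'd suspect the inoculum first. Tight replicates point to something shared by the whole run, and overnight cultures at the same OD can differ in both viable count and how readily they are taken up. If you plated the inocula, divide each baseline by its input. If the spread collapses, the dose was the problem.

In order, I'd tackle these:

1. Standardise the bacteria. Start from a fresh streak, fix the culture volume, shaking and hours of growth, and wash and resuspend thoroughly before reading the OD. Plate the actual inoculum every time.

2. Check the J774s. Passage and flask density affect both uptake and how many survive washing. Keep a narrow passage range, harvest below about 80% confluence, and count a spare well at infection and another after washing.

3. Check extracellular killing. B. cenocepacia is highly resistant to gentamicin, so unless you have a sensitive derivative, your baseline may reflect how well you washed that day. Plate the last wash and test your antibiotic mix on bacteria alone, fixing the exposure time once it works.

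Before using more gallium, infect one batch of cells with three independent overnights, and cells from two other flasks with one of those overnights. Whichever set scatters shows where to work. If neither does, look at daily timing, and synchronise contact with a five minute spin at about 300 g. If the cultures stay erratic, try titred, single-use frozen aliquots.

Your three runs may still be usable. Express gallium against its own untreated control in each, and analyse log CFU with run as a block. A consistent drug effect can show through a moving baseline.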